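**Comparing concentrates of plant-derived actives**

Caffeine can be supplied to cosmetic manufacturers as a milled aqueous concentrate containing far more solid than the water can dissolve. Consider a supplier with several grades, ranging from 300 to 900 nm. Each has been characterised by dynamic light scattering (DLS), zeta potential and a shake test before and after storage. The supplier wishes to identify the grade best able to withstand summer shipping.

The natural choice is the finest grade with the steadiest diameter, yet that grade may already contain micron-sized needles. Solubility depends on particle radius r according to S/S₀ = exp(2γV/rRT), where S₀ is bulk solubility, γ interfacial energy, V molar volume, R the gas constant and T absolute temperature. Fine particles therefore lose material to large ones, and heat hastens the exchange. The resulting needles may sink or be absent from the small portion diluted for DLS. Good charge and easy resuspension offer no assurance against them.

A valid comparison begins with optical microscopy. Resuspend each freshly made grade, mount it undiluted, and photograph a set number of fields at 200× and 500× before the slide can dry. A grade showing needles longer than 2 µm is an initial failure and takes no part in the storage comparison.

Keep the remaining grades in closed containers for ten days at both room temperature and 40 °C, then inspect them again. For accompanying DLS measurements, use a caffeine-saturated diluent passed through a 0.1 µm filter. **Needles disqualify a grade however good its other measurements are.** Where nobody has looked, one may say that mean size changed little, but must add that crystal growth went unexamined.

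Select from the grades that remain clear, and verify the choice in separate preparations and the finished product. If all fail, mill less intensively and raise the level of steric polymer.

When passes and failures are both plentiful, the needle probability p can be related to starting diameter d by fitting ln[p/(1−p)] = a + bd for each condition. The probability is one half at d = −a/b, which should be quoted with its uncertainty. A negative slope indicates greater risk in finer grades, although size and milling intensity may be hard to separate.

This approach rests on limited evidence, so any transition must be found for the material at hand. Very insoluble actives may ripen far more slowly, and ten days cannot define a shelf life.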